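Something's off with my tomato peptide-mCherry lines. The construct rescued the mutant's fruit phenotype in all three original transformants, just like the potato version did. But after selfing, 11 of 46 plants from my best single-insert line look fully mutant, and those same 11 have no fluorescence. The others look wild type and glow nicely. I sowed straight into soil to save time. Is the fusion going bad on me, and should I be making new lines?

Your fusion looks fine, and you don't need new lines. This is normal segregation. An original transformant with a single insert is hemizygous, so a quarter of its selfed progeny inherit no transgene. You'd expect 11.5 out of 46, and you got 11. Sowing straight into soil simply kept the plants that selection would have removed.

It's also a useful result. Rescue and fluorescence track together in all 46 plants, which, alongside three independent rescued transformants, is strong evidence that the construct is responsible. Record the counts, photograph the fruit and save seed from a few dark plants. These null segregants are ideal negative controls because they share the line's tissue culture history. If you want confirmation for the paper, run an mCherry PCR with an endogenous gene as a DNA control. The 11 should lack the insert.

The next job is finding a homozygote, which should be about one in three of your 35 fluorescent plants. Collect selfed seed separately from eight to ten of them and score about 20 seedlings per family, using fluorescence if it's visible that early, or otherwise your selection marker or PCR. Homozygous parents give only positive seedlings, while hemizygous ones segregate 3:1 again and have less than a 1% chance of giving 20 positives out of 20. Copy number qPCR or digital PCR on leaf DNA can shortlist parents sooner, but brightness alone isn't a reliable guide.

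Do the same for your other two transformants so that you have independent fixed lines for the final measurements, bearing in mind that their ratios may differ if they carry several inserts. Meanwhile, you can carry on experimenting with the fluorescent plants and their dark siblings. Root a side shoot from each candidate parent now, so you still have the plant when its progeny results come in.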